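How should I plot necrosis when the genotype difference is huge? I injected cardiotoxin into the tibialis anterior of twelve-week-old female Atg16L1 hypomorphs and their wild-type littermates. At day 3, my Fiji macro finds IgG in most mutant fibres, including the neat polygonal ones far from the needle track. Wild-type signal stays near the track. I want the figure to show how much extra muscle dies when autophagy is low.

**Best answer:** Rescore before plotting, because those neat polygons may be alive. IgG entry demonstrates only permeability. With genotypes hidden, label positive fibres leaky when they have normal size and shape, peripheral nuclei and no neighbouring infiltrate. Reserve necrotic for positive fibres surrounded or invaded by infiltrating cells. Plot each as a percentage of all fibres. Internalised dystrophin occurs in both, so it cannot decide.

Evidence for survival is limited, so inspect that outer region around day 6. Full-sized, IgG-negative fibres with peripheral nuclei suggest recovery, whereas small, centrally nucleated ones expressing embryonic myosin indicate replacement.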